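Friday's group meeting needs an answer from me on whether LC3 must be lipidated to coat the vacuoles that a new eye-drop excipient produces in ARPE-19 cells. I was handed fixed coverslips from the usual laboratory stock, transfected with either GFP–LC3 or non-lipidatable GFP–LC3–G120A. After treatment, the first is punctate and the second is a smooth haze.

All I can say on Friday is that G120A was not recruited while native lipidated LC3 was available. That native protein might outcompete it, however many coverslips I count. To decide, I will put each construct into verified ATG5-null cells and their parent, then score excipient minus vehicle puncta separately for all four pairings. Should both constructs coat vacuoles in the null cells, lipidation is unnecessary. Should the vacuoles form there but attract neither, dependence is supported. The precedent for hidden recruitment is slim, so I will not presume either answer.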